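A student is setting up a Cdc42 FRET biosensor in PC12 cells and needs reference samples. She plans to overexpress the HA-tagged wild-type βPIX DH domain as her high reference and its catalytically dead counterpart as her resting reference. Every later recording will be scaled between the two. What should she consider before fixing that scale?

**Why might her zero be wrong?** The dead fragment itself elevates Cdc42-GTP in PC12 cells, likely because it frees native exchange factors that myosin II was restraining.

**What should she measure?** Findings vary among laboratories, so she should compare fragment and tag-only cells, matching transfection and harvest, for active over total Cdc42. To compare myosin association as well, she could immunoprecipitate native βPIX through a site outside DH and quantify myosin IIB per βPIX by blotting.

**Which sample defines rest?** The tag-only cells do, and she should read both fragments against them.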